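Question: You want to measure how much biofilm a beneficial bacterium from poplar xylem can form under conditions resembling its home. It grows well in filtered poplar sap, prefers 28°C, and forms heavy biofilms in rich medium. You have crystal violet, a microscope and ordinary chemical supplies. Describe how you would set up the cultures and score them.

Model answer: Starvation is the obvious concern with sap, but this strain grows well in it.

The open choice is what the cells will stick to. Any adhesion measurement describes an organism and a material together, and a convenient material can conceal an ability that the natural one would reveal. In poplar, that material is the cellulose-rich vessel wall, so ordinary wells could make a capable strain look poor.

Xylem bacteria can form little biofilm in sap on bare glass or PVC, probably for want of that wall. I would therefore test the surface first, treating glass with carboxymethyl cellulose–dopamine at 0, 5, 10 and 20 mg/mL. Each solution gets 20 µL of 1 M NaOH per mL and stays on overnight at 37°C, followed by three rinses. I would inoculate sap and rich medium at OD600 0.1, keeping cell-free blanks for every combination. After 24 hours I would stain, measure coverage in at least ten fields per condition, and adopt the treatment that stands furthest above its blank.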